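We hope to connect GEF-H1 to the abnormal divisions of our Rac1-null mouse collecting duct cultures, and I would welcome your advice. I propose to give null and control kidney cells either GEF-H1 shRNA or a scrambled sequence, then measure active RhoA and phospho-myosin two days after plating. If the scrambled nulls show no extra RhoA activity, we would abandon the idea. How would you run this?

Harvesting unsynchronized cultures is customary, but here it would make you abandon a correct idea. These nulls show normal RhoA activity in such lysates, even with high phospho-myosin. Their excess emerges after G2 arrest with RO-3306, where GEF-H1 knockdown removes both it and the extra myosin phosphorylation.

Take all four groups through three conditions. Use 20 hours in 2 µM RO-3306 for G2, a pair of 18-hour exposures to 2 mM thymidine around a 9-hour release for G1/S, and no arrest for the asynchronous reference.

Collect the G2 lysates before or immediately upon washout. Nulls start mitosis within roughly a quarter of an hour, while controls take up to an hour, so waiting mixes up genotype and phase. Use sister wells to confirm equivalent G2 enrichment by cyclin B1 and DNA content, with phospho-histone H3 no higher in nulls.

Compare genotypes condition by condition, and base your test of GEF-H1 on the scrambled and knockdown samples from the RO-3306 arm.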